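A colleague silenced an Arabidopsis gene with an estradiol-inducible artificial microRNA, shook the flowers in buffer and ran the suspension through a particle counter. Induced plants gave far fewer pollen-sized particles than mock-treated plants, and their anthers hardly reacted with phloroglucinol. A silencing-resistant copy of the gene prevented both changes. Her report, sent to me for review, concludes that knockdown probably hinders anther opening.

Remove that conclusion for now, including "probably". A counter reads low whether grains are trapped or have died. The stain cannot decide either, because it primarily detects coniferaldehyde residues, and unreactive anthers may retain lignin autofluorescence and open normally around aborted pollen. The resistant copy could be protecting two unrelated functions.

Section induced and mock anthers at stages 11 to 13, and Alexander-stain others whole. Claim hindered opening only if they remain closed or open late with pollen inside. If they open normally and hold collapsed grains, report abortion, describing the staining separately.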